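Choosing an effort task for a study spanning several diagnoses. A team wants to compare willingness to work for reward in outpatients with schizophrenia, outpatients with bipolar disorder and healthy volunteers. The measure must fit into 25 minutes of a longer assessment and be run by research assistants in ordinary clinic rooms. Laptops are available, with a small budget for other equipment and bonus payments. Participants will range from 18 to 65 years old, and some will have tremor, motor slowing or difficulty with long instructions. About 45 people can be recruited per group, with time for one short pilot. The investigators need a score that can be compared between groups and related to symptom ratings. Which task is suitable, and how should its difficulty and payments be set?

I'd use a handgrip choice task with guaranteed rewards, calibrated to each person's strength. It needs little explanation and depends less on speed than button pressing does. A computer-linked dynamometer costs a few hundred dollars.

Take the best of three maximal squeezes. Offer an easy squeeze at 10% of maximum for $0.50 against a hard one at 50, 65 or 80% for $0.50, $1, $2, $3 or $4. Three repeats give 45 trials, about 15 minutes, leaving time for practice and a comprehension check. Require three cumulative seconds above target with smoothed feedback to accommodate tremor, and keep both options equally long. Pay three randomly drawn trials in cash that day.

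Pilot with about five people per group, aiming for over 90% completion and 30 to 70% hard choices. If nearly everyone chooses hard, lower its rewards or raise the force.

Make the proportion of hard choices your primary score, with the reward slope from a mixed logistic model secondary. Equal-pay trials help flag misunderstanding. People who choose hard on every trial can be more common among patients and mask a deficit in the rest. This varies between samples, so plan to count them by group and report results with and without them. Record medication, motor signs and current mood, and expect to detect group differences of about d = 0.6, or 0.65 if the second analysis loses a quarter of patients.

The button-pressing EEfRT is better if comparison with published studies matters most or you can't buy sensors, but calibrate it to tapping speed and fix the trial count. If hand problems are common, consider a cognitive task such as Deck Choice.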